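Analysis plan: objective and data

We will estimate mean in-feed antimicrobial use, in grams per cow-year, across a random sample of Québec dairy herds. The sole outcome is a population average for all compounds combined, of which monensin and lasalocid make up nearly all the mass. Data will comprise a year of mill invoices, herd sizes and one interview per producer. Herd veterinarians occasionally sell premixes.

Direct veterinary sales would matter if we were identifying herds that obtain medically important drugs, since invoices and interviews can both miss those buyers. Our outcome is a pooled average dominated by ionophores, for which invoices, interviews and veterinary records give similar figures.

For each herd, we will multiply each delivery's mass by its drug concentration, sum the grams and divide by cow-years. We will report the mean across herds with its confidence interval, for all compounds together. Invoices suffice for this purpose, and we will not request veterinary records.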